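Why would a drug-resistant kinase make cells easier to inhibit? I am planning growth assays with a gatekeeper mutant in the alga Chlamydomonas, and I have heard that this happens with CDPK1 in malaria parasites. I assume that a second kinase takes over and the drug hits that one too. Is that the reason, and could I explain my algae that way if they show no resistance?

The effect is real, but its cause is unsettled. Mutant Plasmodium falciparum CDPK1 resists BKI 1294 more than tenfold and retains around half its activity. Parasites carrying it multiply normally, yet are about 1.5 times as sensitive to that compound and to an inhibitor of PKG, which BKI 1294 also hits. Compensation through PKG would fit, as would a weakened shared pathway or a difference between clones. A CDPK1 inhibitor that spares purified PKG gives no resistance in the parasites either, so hitting PKG cannot be the whole explanation.

For your algae, measure phosphorylation of a separate substrate per unit of mutant and normal enzyme. Run two independently derived mutant clones beside the parent, add an unrelated drug, and check target inhibition inside treated cells.

If the enzyme is weak and the algae lack resistance, test your compound on likely backup kinases. You could then try a second target inhibitor that spares them and that the mutant enzyme resists. If the algae resist that one, conclude that your first compound probably has an additional target. If they resist neither, keep off-target action as a leading explanation.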